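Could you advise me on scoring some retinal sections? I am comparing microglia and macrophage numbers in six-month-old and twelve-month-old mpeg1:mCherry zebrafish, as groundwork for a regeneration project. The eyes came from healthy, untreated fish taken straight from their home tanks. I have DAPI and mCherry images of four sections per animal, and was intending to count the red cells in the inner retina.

Counting red cells is the usual approach, and its weakness appears in the first days after a tissue-destroying lesion, when many apparent macrophages show no mCherry. That situation calls for L-plastin counts backed by Mpx and H&E. Your fish were never injured, however, and in intact adult retina the reporter labels essentially every leukocyte. Go ahead with your existing images. Count mCherry-positive cells with intact nuclei, ignore photoreceptor autofluorescence, and express the result per 100 µm of retinal length. Average the sections for each fish, then compare the two ages.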